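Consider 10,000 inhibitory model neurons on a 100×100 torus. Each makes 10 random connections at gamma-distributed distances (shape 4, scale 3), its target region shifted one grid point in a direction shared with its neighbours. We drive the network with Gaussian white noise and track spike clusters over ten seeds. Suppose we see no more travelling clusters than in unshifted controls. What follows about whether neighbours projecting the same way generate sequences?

The interpretation depends on whether the wiring delivers the intended asymmetry. Drawing random targets sets each neuron's reach, but also gives it an accidental direction. The gamma distribution has a mean of 12 and a variance of 36, so the mean squared distance is 180 and the spread along each axis is about 9.5 grid points. With ten targets, their centroid has a standard deviation of about three points per axis, against an imposed shift of one. Roughly 37% of neurons will therefore project backwards on average relative to their assigned direction, and neighbours will be only weakly aligned.

Pooling recovers some of the bias. A group of 100 neurons makes 1,000 connections, reducing the centroid error to about 0.3, so the shift does exist at that scale. To exploit it, however, the network must form clusters that act collectively and are free to move.

Sparse sampling works against that too. Ten connections are scattered over roughly a thousand plausible targets, so neighbours share almost no inputs, and the smooth inhibitory surround that organises clusters is barely represented in any cell. The number of inputs also varies by about 30% between neurons, creating permanently favoured sites that can pin activity. Weak synapses would leave the white noise in control, while strong ones would amplify this fixed disorder along with the shift. Further seeds simply redraw the same kind of network.

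The null result therefore says little about whether neighbours projecting the same way generate sequences. Most likely, ten connections implemented that condition too weakly. Measure the realised projection directions and their agreement between neighbours, and check that clusters form at all. Then repeat with about 1,000 connections per neuron and rescaled weights, which reduces each neuron's centroid error to about 0.3, or use a substantially larger shift. A null with verified alignment and clusters would be informative.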